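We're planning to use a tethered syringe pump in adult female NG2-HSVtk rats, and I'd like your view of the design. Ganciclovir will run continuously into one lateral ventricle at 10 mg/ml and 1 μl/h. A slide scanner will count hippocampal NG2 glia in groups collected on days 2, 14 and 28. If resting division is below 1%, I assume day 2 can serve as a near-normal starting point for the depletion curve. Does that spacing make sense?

Run a two-day pilot before committing to that schedule, and take your baseline from vehicle animals. In adult males of this line, the same concentration and flow remove over 99% of hippocampal NG2 glia in two days. Your whole curve could be finished by its first point.

The drug mainly kills dividing cells, but resting division only describes undisturbed tissue. NG2 glia divide when neighbors are lost, which probably feeds fresh cells into each round of killing. Splitting the difference between your estimate and total ablation would still greatly overpredict survival in males.

I would proceed as follows.

1. Assign female transgenic littermates to ganciclovir or vehicle, using the same tether and pump for both.

2. Infuse without interruption for 48 hours. At 10 mg/ml and 1 μl/h, treated rats receive 240 μg per day.

3. Collect matched hippocampal sections from the infused side, where depletion is stronger.

4. Have the scanner count cells positive for both NG2 and Olig2. Pericytes express NG2 too and would otherwise pass as survivors.

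5. Divide the treated density by the vehicle density to obtain the surviving fraction.

6. Examine the neurons as well. In males, inflammatory cytokine expression rises within a day, and roughly three quarters of hippocampal neurons are damaged or lost by the second.

You may ask whether two days is certain to work for you. It isn't. Near-complete ablation with neuronal injury is the sound default for adult males, but the same speed and completeness aren't established for females, and results also differ between labs. In your animals, the two-day regimen is worth trying, with the littermate comparison as its test.

If the pilot shows almost no survivors, move your sampling inside the first 48 hours. If many remain, choose the later collection days from that measured loss.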